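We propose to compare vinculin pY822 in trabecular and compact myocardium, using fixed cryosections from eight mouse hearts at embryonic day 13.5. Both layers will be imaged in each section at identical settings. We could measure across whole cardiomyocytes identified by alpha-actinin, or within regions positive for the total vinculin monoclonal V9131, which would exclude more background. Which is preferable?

Reviewer's comment: The second option assumes that one probe finds the protein in all its states. A state that the probe handles poorly simply drops out of the count. RNA–DNA hybrids measured by enzyme digestion are undercounted in this way, because some resist the enzyme, probably owing to a very stable fold in the displaced DNA.

Your V9131 mask would likewise omit much of the phosphorylated vinculin, and could make unlike layers seem equally weak. In developing mouse heart, pY822 occupies mainly cytoplasmic puncta that this clone leaves unstained, perhaps because of altered conformation.

Please use whole cardiomyocytes, imaged in single confocal planes, and subtract background. Set thresholds from negative controls. Establish specificity with non-phosphorylatable Y822F tissue or, less conclusively, with phosphatase treatment and a second phospho-antibody.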